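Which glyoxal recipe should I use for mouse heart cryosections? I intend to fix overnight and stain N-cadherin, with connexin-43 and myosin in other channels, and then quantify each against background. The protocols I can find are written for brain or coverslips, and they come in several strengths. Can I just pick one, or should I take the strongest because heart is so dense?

Use 3% glyoxal in PBS with nothing else added. Those protocols often include acetic acid, and for a mouse heart fixed overnight, 0.8% is enough to bring N-cadherin signal-to-noise down severalfold. This is established for at least one antibody, and it leaves you about where overnight paraformaldehyde (PFA) would. Plain glyoxal beats overnight PFA for all three of your targets.

Here is a workable procedure.

1. Add 7.5 mL of 40% glyoxal to 92.5 mL of PBS. Omitting acid is what matters most. Skip ethanol too, though 20% ethanol reduces signal-to-noise by only about 10–30%.
2. Perfuse the heart, then immerse it in the fixative overnight at 4 °C.
3. Cryoprotect for one night in 15% sucrose and another in 30%.
4. Freeze the tissue and cut sections.
5. Permeabilize for an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20.
6. Block, stain, and image all samples at the same settings. Keep depth consistent, since myosin signal halves about 5 µm into a thick section.

Acid also harms connexin-43, by a less certain amount. Myosin loses only about a fifth of its signal-to-noise, but its automated sarcomere organization scores drop severalfold when acid is the sole additive. Nobody has pinned down why acid does this.

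Avoid the strong brain formula, 9% glyoxal with 8% acetic acid. It gives poor staining, shrinks muscle fibers compared with PFA, and is said to leave hearts brittle.

If you later want acid with a short fixation or with the pH set to 4–5, the penalty may or may not apply. Split one heart between that exact recipe and plain glyoxal, fix for your usual time, and compare pattern and signal over nearby background at matched settings. Switch only for a clear win that repeats in more hearts. For the overnight job you describe, make the plain solution.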